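In a tube of digested human liver, a cell can have the size and antigen receptor of a T cell while displaying CD14, the customary badge of monocytes. Sorting on that badge alone sends it to waste, and some of the tissue's most responsive T cells go unmeasured.

In mouse skin, a tube lit up by a Cdh5-driven reporter may be a nerve sheath, although the driver is sold on its specificity for vessels. Deleting genes with it alters both tissues. In each example, a trusted identifier takes in an unexpected population when used somewhere new.

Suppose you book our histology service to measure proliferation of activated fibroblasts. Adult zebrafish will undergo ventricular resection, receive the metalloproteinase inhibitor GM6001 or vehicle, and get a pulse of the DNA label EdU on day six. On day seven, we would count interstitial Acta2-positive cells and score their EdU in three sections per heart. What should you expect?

Your denominator depends on a mammalian identifier used in fish. Acta2 stands where CD14 and Cdh5 stood, and any other cell making it will be misfiled, like the T cells and sheaths.

Expect more Acta2-positive cells with GM6001, but expect almost none of the extra cells to carry a col1a2 fibroblast reporter. Their source is unproven, although endocardium is plausible. Whatever their EdU index, you would be attributing it to the wrong population. Vehicle hearts will mislead for another reason, particular to this model: fibroblasts multiply and induce postnb and fn1a/b while acta2 shows no detectable rise.

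We therefore advise scoring EdU in col1a2 or tcf21 reporter-positive cells, with fli1a to exclude endocardium. Establish activation through postnb and fn1a/b in those cells. If you retain Acta2, use vascular smooth muscle as its positive control, leave vessels out of the count, and report "interstitial Acta2-positive cells of undetermined identity". Please don't substitute "myofibroblast-like".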